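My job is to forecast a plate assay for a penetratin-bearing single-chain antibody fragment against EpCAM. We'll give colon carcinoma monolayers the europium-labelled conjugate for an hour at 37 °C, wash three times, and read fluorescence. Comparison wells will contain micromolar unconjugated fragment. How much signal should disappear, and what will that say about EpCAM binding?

Everything hangs on one inhibitor doing one thing. When several processes set a signal, the change reflects all those the inhibitor reaches. Aminooxyacetate is supposed to curb bacterial sulfide production but can raise output, probably because it also hits sulfide-consuming enzymes.

Here both processes, receptor binding and surface sticking, add signal, so suppressing both would flatter our targeting. I expect a partial fall, of unknown size. With penetratin-bearing nanobodies, peptide-free competitor can lower binding even on nominally receptor-negative cells. The reason is uncertain, and our fragment may differ, but I shouldn't promise that the fall means "at least this much is EpCAM".

To find out, I'll request matched EpCAM-knockout monolayers and treat them with and without competitor on the same plate. Any signal they lose, per equal cell amount, comes off the parental loss before I attribute anything to the receptor.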